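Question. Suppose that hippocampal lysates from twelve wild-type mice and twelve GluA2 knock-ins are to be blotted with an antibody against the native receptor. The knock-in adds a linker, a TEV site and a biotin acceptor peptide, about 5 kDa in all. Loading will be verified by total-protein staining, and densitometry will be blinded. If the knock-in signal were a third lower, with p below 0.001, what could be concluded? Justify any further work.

Model answer. The groups differ in the structure of the thing measured, as well as possibly in its amount. In that circumstance, a signal difference may reflect how efficiently each form is detected. Blinding, even loading and a small p value cannot exclude this, because such a bias recurs in every sample.

Here the tagged receptor is the form in doubt. Small as it is, the tag can smear GluA2 and make normal abundance look significantly reduced, by an unknown mechanism. Claiming that the mice lack a third of their receptor could therefore be wrong. One may conclude only that blot signal is reduced, with abundance unresolved.

To resolve it, make lysates under conditions that preserve TEV activity, avoiding SDS, heating and cysteine-alkylating inhibitors. Incubate paired aliquots from every mouse with and without the protease. Verify complete cleavage and unchanged wild-type signal, and blot all four conditions together. The abundance estimate is the ratio of mean knock-in to mean wild-type signal in the cleaved aliquots, with a confidence interval across animals. If it rises to about one, the deficit was an artifact of detection. If it remains low, a real reduction is likely. Either result should be confirmed by immunostaining for the native protein.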